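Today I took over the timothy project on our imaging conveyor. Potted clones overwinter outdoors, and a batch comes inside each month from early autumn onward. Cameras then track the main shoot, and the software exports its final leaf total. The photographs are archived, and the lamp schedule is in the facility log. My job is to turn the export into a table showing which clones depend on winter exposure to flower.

Leaf totals in timothy often hold steady even where cold speeds or permits heading, and counting by camera cannot change that. A level trace therefore leaves a clone unclassified.

I will extract heading dates and the share of plants heading over about 100 days indoors, comparing unchilled pots with later batches. I will also sort tillers into vegetative, elongating and generative, opening uncertain tips by hand. Earlier or fuller heading after cold shows a response, and heading only after cold shows a requirement. Each label needs the logged daylength, ideally 16 h, since 20 h can let northern clones flower unchilled.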